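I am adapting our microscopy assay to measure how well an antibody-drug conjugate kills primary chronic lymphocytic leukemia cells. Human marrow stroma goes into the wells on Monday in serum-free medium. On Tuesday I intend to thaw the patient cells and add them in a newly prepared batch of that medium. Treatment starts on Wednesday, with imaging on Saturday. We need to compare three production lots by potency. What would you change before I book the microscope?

Suspend the patient cells in medium that stroma has conditioned for three days. On the preceding Saturday, rinse spare, roughly 70% confluent stromal dishes with PBS and give them your serum-free medium. On Tuesday, centrifuge it and use the supernatant immediately, undiluted. Leave the wells' medium in place and add half that volume of suspension. Leukemia cells in fresh medium can dislodge stroma into clumps, producing miscounts that could resemble differences between lots. Protection is partial and unproven for your system, so inspect the cocultures and confirm that both media give similar potencies when layers remain intact.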